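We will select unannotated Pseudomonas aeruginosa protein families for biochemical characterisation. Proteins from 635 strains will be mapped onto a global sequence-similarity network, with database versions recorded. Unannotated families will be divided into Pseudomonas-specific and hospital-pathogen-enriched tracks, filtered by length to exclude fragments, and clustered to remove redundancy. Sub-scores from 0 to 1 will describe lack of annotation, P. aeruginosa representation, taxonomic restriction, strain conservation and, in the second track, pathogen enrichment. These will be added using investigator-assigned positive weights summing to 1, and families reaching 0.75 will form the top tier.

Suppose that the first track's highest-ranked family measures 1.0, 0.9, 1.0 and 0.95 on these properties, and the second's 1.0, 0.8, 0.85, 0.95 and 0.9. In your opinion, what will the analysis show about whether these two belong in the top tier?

On the face of it, both families belong in the top tier. Each has the maximum score for lack of annotation and scores highly on every other property in its track. With equal weights, the Pseudomonas-specific family scores 3.85/4, or about 0.96, and the pathogen-enriched family scores 4.5/5, or 0.90. Both are well above the 0.75 threshold.

What might undo this is that the investigators choose the weights. Could a different, equally defensible choice push either family out? For that to happen, the family would need at least one sub-score below 0.75 onto which enough weight could be shifted. Positive weights summing to 1 make the total a weighted average, which must lie between the lowest and highest sub-scores.

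Neither family has such a weak point. The first family's lowest value is 0.9, for P. aeruginosa representation, so even placing almost all the weight there leaves its total just above 0.9. The second family's lowest value is 0.8, on the same property, so its total cannot fall below 0.8. They clear the threshold by at least 0.15 and 0.05 respectively under every permitted weighting. Weights could change their exact totals or their order relative to other strong candidates, and could decide the tier of a family whose sub-scores straddle 0.75. For the membership of these two, however, the arithmetic already settles the matter, and rerunning the analysis with alternative weights would add nothing.

The obvious reading holds. The analysis will place both families in the top tier whatever weights are assigned, with the first scoring between 0.9 and 1.0 and the second between 0.8 and 1.0. Both should go forward for biochemical characterisation under the stated criteria.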